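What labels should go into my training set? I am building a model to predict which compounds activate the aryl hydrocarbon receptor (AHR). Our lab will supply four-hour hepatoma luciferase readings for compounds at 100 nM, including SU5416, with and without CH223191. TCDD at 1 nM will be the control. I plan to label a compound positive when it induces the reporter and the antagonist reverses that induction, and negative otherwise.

Reversal by CH223191 is not guaranteed for a true AHR agonist. In these assays it inhibits 1 nM TCDD but can leave 100 nM SU5416 almost fully active, so your rule could teach the model false negatives. Labs have obtained different results, so have yours check blockade at the screening dose, with viability and antagonist-alone controls.

Why SU5416 escapes is not settled. The antagonist is known to favor certain ligands, but SU5416 might simply outcompete it at a saturating dose. Weak blockade at other doses argues against competition only if those doses are not saturating too. Your labeling rule needs the same repair in either case.

With the TCDD control inhibited, label compounds blocked without toxicity as positive. Retest unblocked inducers at lower doses. For those still resistant, request a comparison in AHR-deficient cells with and without restored AHR. Suitable conditions for SU5416 are 3 µM versus vehicle for 18 hours.

Keep those compounds out of training until then, and label them positive if they respond only with functional AHR.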